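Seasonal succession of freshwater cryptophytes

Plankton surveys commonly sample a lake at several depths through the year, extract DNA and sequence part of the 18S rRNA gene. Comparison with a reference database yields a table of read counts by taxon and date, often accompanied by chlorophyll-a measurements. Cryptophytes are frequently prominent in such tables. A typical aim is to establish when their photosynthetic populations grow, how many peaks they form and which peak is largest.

These questions must be answered from cells scored for plastids. It is tempting to discard the known heterotrophs, CRY1 and Goniomonas, and regard the remaining reads as algae. However, other aplastidic cryptophytes, which have no visible chloroplast, appear to be classified with photosynthetic genera. Outside blooms they can far outnumber plastidic cells, so the filtered reads may misrepresent both timing and size.

Plan for microscopy from the first sampling day.

1. With each DNA sample, preserve one aliquot in Lugol's solution. Fix a second with Lugol, formaldehyde and thiosulfate, collect it on a 0.8 µm filter within 24 hours, and freeze it.
2. Count and size chloroplast-bearing cryptophytes in settling chambers. Total biovolume is the sum of each taxon's concentration multiplied by its mean cell volume.
3. Perform CARD-FISH, an in situ hybridization with amplified fluorescence, using a general probe such as CryptoB and a separate CRY1 probe. Verify specificity and the survival of chloroplast fluorescence in known phototrophs.
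4. Stain with DAPI and classify each probe-positive cell by chloroplast autofluorescence. For each class, multiply its fraction of all stained eukaryotes by total eukaryotes per milliliter. Aplastidic cells minus CRY1 estimates the heterotrophs that excluding CRY1 overlooks.
5. Present plastidic concentration or biovolume as the photosynthetic curve for each depth. Display aplastidic cells and reads separately.
6. Compare peaks with chlorophyll-a or, preferably, cryptophyte pigments. An unmatched read peak suggests heterotrophs, although gene copy number and shifts in other taxa also contribute.

The plastidic fraction varies seasonally, which rules out a constant correction. Where neither archived cells nor monitoring counts exist, report reads as plastidic and aplastidic cryptophytes combined.

Support for this effect is still narrow and depends on a broad probe, without sequences from individual cells. Filtering may suffice where local counts show that aplastidic cells outside the excluded lineages remain rare all season.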